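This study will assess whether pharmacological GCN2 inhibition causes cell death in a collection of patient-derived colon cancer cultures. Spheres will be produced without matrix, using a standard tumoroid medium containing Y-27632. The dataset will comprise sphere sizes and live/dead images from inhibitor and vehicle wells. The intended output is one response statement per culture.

The design will include parallel spheres grown without Y-27632. This supplement abolishes core killing by TAP20, so an analysis confined to standard medium could mistake a hidden response for resistance. Results differ among laboratories, and core killing is not established for other GCN2 inhibitors, so the comparison will be repeated for every drug and culture.

The primary outcome will be core dead fraction with drug minus that with vehicle, calculated separately for each medium without added starvation. Vehicle viability, growth and compaction will be reviewed first, because withdrawal can stall growth and obscure a response.

Cultures negative in both media will undergo TP53 assessment and a monolayer test for blockade of starvation-induced ATF4. TP53 will not determine classification, since its predictive value in patient spheres is unestablished. HCT116 spheroids without Y-27632 will provide the responsive control.

Similar killing will support retaining standard medium. Killing confined to unsupplemented spheres will be reported with both results. Double negatives with working controls will read "no killing at this dose and time". Negatives without a usable unsupplemented arm will read "undetermined".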